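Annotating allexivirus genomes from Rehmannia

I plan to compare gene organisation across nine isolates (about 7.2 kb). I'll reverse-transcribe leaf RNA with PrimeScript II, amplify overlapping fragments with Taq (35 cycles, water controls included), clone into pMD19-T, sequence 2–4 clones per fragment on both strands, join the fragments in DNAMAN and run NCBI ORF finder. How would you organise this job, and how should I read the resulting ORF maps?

Each genome will be stitched together from cloned PCR products, so a bad join or a Taq error could make an intact frame look broken. That would require the error to survive into the consensus, which is unlikely here. Overlaps fix the register of each join, reading both strands resolves base-calling mistakes, and random Taq errors seldom recur in separate clones. With nine isolates aligned, a stray frameshift will also stand out. Your design is adequate for comparing gene organisation.

Trim vector and primer sequence, build a consensus for each fragment, and sequence another clone wherever two disagree. Join fragments through matching overlaps, ideally of roughly 100 bases or more. Run ORF finder on the plus strand with the standard code, identify products by BLASTP, and tabulate coordinates, protein lengths and overlaps for all nine isolates.

From the 5′ end, expect a large replicase, TGB1 and TGB2, usually the allexivirus protein of roughly 40 kDa, and the coat protein, followed in many species by a small nucleic-acid-binding protein. The TGB3-like frame often lacks an AUG, so search with alternative starts and a low length cutoff before calling it absent.

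Read conserved ORFs with recognisable homologues as the gene set, and short unmatched ones as probably chance. A shifted start or stop supported by agreeing clones can be reported as a difference in that isolate's predicted gene organisation.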